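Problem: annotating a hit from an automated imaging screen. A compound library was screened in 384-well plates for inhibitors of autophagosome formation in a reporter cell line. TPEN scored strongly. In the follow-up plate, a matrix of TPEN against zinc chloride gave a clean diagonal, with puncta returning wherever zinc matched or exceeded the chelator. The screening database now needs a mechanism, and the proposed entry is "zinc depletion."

Leave the metal unassigned for now. The diagonal suggests that TPEN must be unoccupied to act, but copper depletion would draw the same pattern. In aerated wells, TPEN captures even tightly bound Cu(I), because oxygen converts the captured metal to Cu(II), which TPEN holds about a hundred thousand times more tightly than zinc. Preloaded zinc leaves TPEN slowly and blocks that first capture step. A finer zinc matrix will therefore settle nothing.

Use the next plate to test copper directly.

1. Dispense vehicle, TPEN, the cell-permeant Cu(I)-selective chelator PSP-2, and PSP-2 preloaded with equimolar Cu(I). Bathocuproine disulfonate is no substitute, because it stays outside cells.
2. Fill spare wells with extra doses, and score only those that preserve viability, checking the loaded complex too.
3. Confirm which metals fell by inductively coupled plasma mass spectrometry on larger matched cultures.

Enter "copper implicated" if PSP-2 suppresses puncta and its loaded form does not. If PSP-2 lowers copper but only TPEN suppresses puncta, enter "zinc plausible, iron and manganese not excluded." If the loaded form also scores, flag possible off-target activity.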